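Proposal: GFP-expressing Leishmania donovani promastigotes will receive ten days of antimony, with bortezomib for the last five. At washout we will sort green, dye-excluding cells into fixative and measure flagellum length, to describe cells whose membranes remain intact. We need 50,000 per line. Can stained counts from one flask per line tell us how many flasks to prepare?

Review: Healthy appearance is being used to budget material. That inflates yields whenever success demands something further, much as a designed protein can fold well yet fail to bind its target. After these drugs, green, dye-excluding cells may never divide again, and staining can rank lines opposite to their recovery.

However, that error needs a later task for the cells to fail, and yours go straight into fixative. Many may be unable to multiply, but each is still the intact cell you set out to measure.

Go ahead. For each line, divide 50,000 by the absolute number of green, dye-excluding cells per flask, allow for your usual sorting losses, and round up.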